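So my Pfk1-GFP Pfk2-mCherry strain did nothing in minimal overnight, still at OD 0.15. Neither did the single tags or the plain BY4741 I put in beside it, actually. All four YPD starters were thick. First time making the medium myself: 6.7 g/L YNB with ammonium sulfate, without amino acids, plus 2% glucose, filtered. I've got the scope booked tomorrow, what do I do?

Your medium is missing the supplements BY4741 needs. It carries his3, leu2, met15 and ura3 deletions, so neither it nor your tagged derivatives can grow on YNB and glucose alone. The recipe is otherwise right, and you can still make tomorrow's session.

Add these to the medium you already have, from sterile stocks or as powder followed by refiltering:

- Histidine, 20 mg/L
- Leucine, 100 mg/L
- Methionine, 20 mg/L
- Uracil, 20 mg/L

Use all four for every strain, even if a tagging marker covers one, so the conditions match. If the double came from a cross with BY4742, add 30 mg/L lysine too. A complete supplement mix at the label rate, or a labmate's synthetic complete medium, is even easier and usually gives faster growth. If you use a dropout mix, add back whatever it omits.

Today, spin down some of each YPD starter, wash once and inoculate into the supplemented medium. Set up three dilutions, at roughly OD 0.001, 0.005 and 0.02, so that one is likely to be in log phase in the morning. Expect a lag, then doubling about every two hours at 30 °C. Aim to image at OD 0.4 to 0.8. If they all overshoot, dilute to 0.15 about four hours before your slot.

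For an early check, add the supplements to your stalled cultures too. They should start climbing within four to six hours. If they don't, set up tonight's cultures in borrowed medium that is known to work.

Should nothing be ready in the morning, dilute the starters into fresh YPD for four hours, then wash twice and image in supplemented minimal to cut the YPD autofluorescence. Keep 2% glucose in the washes and on the slide, since starvation can change the localisation of metabolic enzymes.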